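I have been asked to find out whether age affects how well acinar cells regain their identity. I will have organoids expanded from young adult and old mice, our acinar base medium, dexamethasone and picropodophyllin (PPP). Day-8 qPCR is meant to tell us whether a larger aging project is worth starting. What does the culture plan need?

Amylase and Cpa1 mRNA climb strongly in adult mouse organoids when these drugs stop after four days, and eight days of exposure forfeits that climb. If I dosed throughout, I could be comparing two suppressed cultures and miss an age difference. Falling Krt19 wouldn't warn me, as it falls either way.

So both age groups get 10 µM dexamethasone and 0.2 µM PPP until day 4. Then I'll switch to base alone, keeping nicotinamide and the other supplements, and compare the two enzyme transcripts on day 8.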